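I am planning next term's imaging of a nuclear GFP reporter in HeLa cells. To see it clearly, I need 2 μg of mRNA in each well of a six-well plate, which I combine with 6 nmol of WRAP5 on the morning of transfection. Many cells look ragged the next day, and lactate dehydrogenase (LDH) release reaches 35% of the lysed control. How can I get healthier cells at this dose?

Mix next term's particles now and keep them assembled at 4 °C for 30–90 days. Fresh WRAP5 particles are not necessarily the gentlest, and the same recipe can damage membranes much less after storage while still expressing well. Reserve unmixed peptide and frozen mRNA, then test stored against fresh particles on one plate, reading GFP and LDH at 24 hours. That check matters because the evidence is limited and the size of the benefit is uncertain. Use the stored batch if leakage falls, ideally well under 20%, and the nuclei remain bright enough.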